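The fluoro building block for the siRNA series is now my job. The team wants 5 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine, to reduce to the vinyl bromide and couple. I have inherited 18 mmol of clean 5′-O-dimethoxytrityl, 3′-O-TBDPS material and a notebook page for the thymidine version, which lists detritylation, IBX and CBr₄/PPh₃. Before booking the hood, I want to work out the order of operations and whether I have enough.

I cannot simply copy that page. With a fluorine at 2′ and a bare uracil, I risk turning most of my stock into something polar that no amount of warming will move forward. The base may be trapping the aldehyde, though I know of no proof. What I need is an N3 benzoyl, installed before I touch the trityl so that the 5′-oxygen cannot be esterified.

That means 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine. After workup, I will detritylate with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane, purify, and make sure the NH signal has vanished. Only then come IBX (2.5 equivalents, behind a shield) and premixed CBr₄/PPh₃ (2 and 4 equivalents), where I should keep about half.

For the whole route, I need 5 divided by 0.35, or just over 14 mmol, so I can afford a pilot. If it comes out mostly polar, I will check whether the benzoyl survived. I will deliver the product still benzoylated, since the final ammonia treatment removes that group.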